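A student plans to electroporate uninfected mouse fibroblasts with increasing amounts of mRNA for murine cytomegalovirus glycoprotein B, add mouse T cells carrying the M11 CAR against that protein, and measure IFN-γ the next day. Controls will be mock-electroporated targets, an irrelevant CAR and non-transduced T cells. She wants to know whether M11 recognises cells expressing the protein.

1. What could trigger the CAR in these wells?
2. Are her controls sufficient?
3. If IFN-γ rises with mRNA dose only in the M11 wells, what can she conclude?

1. A CAR's cytokine output can reflect antigen on virus particles as well as antigen on cells. Purified murine cytomegalovirus activates mouse M11 T cells in vitro without any targets, which makes cytokines from infected cocultures ambiguous. Her fibroblasts, however, are uninfected and receive only the mRNA for one protein. They make no virions, so the glycoprotein B they display is the trigger on offer.

2. Yes. Mock-electroporated fibroblasts reveal any response to the cells themselves or to their handling. The irrelevant CAR and non-transduced T cells, tested on the same mRNA-treated targets, reveal activation that does not depend on M11. Wells containing T cells and purified virus would test a stimulus that is absent from her experiment, so she does not need them.

3. She can conclude that M11 recognises fibroblasts expressing glycoprotein B, and responds more strongly as they receive more mRNA. That is exactly the question she asked. She should run the coculture as designed and interpret the cytokines in the ordinary way.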